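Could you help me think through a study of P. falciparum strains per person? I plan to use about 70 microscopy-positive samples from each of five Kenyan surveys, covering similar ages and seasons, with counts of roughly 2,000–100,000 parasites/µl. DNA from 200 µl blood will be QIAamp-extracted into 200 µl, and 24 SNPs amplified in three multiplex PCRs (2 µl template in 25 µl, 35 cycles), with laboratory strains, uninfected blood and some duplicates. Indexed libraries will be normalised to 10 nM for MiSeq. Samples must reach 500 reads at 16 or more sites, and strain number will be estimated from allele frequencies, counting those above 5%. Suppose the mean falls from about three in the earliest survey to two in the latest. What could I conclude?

Let's start with what could differ between the early and late surveys besides strain number. Parasite density is one candidate, because scarce template can lose minority strains. We extract 200 µl of blood into 200 µl, so each PCR receives the equivalent of 2 µl of blood. At our lowest density, that is about 4,000 genomes, and a strain at 5% contributes 200. Even with only a quarter recovered, we have 50 copies, giving sampling noise of roughly 0.7 percentage points. That blurs calls right at the cutoff, but real dropout needs us to be down to a handful of copies. Likewise, 500 reads gives about 25 for a 5% allele. Neither step plausibly costs a whole strain per person.

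Next we have storage, which won't cancel because the earliest samples are the oldest. Losing template would mainly hide strains in those samples, working against the decline we see. To invent strains, damage would have to push false alleles above 5% at our particular SNPs, which is unlikely with hundreds to thousands of starting genomes and would show up as disagreement between duplicates.

Finally, we should ask whether the SNPs distinguish strains equally well in each survey. If two unrelated strains differ at roughly a third of sites, their chance of matching at all 16 is well under 1%. Diversity would have to collapse to hide a third of the strains, and we would see that in the survey allele frequencies.

So, provided the confidence interval supports the difference, we can conclude that these infections carry about one fewer detectable strain in the latest survey than in the earliest. That applies to strains above 5% in microscopy-positive people of these ages and this density range. It is consistent with reduced transmission, although the counts alone don't establish the cause or separate fewer infectious bites from fewer strains per bite.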